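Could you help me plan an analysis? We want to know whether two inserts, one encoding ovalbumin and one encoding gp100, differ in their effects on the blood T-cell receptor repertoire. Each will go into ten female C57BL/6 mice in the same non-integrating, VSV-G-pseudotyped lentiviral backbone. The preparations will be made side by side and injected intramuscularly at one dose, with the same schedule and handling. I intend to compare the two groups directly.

Your groups differ only in the insert, and the difference between inserts is exactly what you are asking about. That makes the direct comparison sound.

Trouble arises with this vector when someone reads a fall from baseline as an antigen response, because even empty vector lowers blood diversity about tenfold after a first dose. Such a claim needs an empty-vector group. Your two groups share that background, so a third is unnecessary for comparing them.

1. Randomise the mice, and take blood before dosing and about twelve days after each injection. Spread both groups across library batches so that batch cannot masquerade as insert.
2. Start every library from the same RNA amount, and downsample all of them to the same depth.
3. Obtain D = exp(−Σ p ln p) from the clonotype frequencies p. Calculate log10(D_after/D_before) per animal, and estimate the group difference with a confidence interval. Expect a large fall in both groups. Similar falls would not show that the inserts act alike.
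4. Add together the frequencies of all clonotypes over 1% in each animal, and compare these totals against the spread within groups. This measure can reveal differences that diversity misses.
5. Work through the β-chain V and J segments one at a time, allowing for multiple comparisons. Look for biases that repeat among recipients of one insert. I would not depend on α-chain segments or clustering of overall usage.
6. Should you want to tie a bias to a known epitope, sequence cells sorted with the corresponding peptide–MHC multimer. Only some of the bulk biases are likely to turn up again.

Keep your two-group design, and state the findings as differences between the ovalbumin and gp100 inserts in this vector.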